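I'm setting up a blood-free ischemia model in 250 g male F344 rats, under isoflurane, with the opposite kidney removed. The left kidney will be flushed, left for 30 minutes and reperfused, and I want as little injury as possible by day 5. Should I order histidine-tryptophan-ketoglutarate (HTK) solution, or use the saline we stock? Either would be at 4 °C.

Your options match in temperature, but differ in what the cells will sit in. Whatever washes out a tissue becomes its environment, and cells with stalled pumps have little means of coping with an unsuitable one.

Here, saline would put unbuffered sodium chloride in place of blood, probably encouraging swelling and cytoskeletal damage. You could build lasting injury into a model meant to have very little.

Order the HTK and use it at 4 °C. Even over 30 minutes, a cold saline flush can do more harm than leaving the kidney warm and full of blood. Saline is about as damaging at 4 as at 15 °C, while HTK is gentler and does best cold. Findings vary between labs, so pilot both fluids beside a clamp-only group, following creatinine on days 1, 3 and 5 and scoring necrosis on days 3 and 5.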